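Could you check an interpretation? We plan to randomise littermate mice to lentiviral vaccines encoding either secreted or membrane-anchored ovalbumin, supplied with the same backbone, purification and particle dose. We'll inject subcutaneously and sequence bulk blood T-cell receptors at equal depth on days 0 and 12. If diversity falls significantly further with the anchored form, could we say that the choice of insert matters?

You might fear differences in age or background, but randomised littermates take care of that. Attributing a diversity drop to a vector's cargo does resemble a known trap, in which a component is credited with its carrier's work. In malaria parasites, a supposed gene-activating domain can look active because the DNA-binding protein carrying it drives the reporter unaided.

That error needs the carrier to be present on only one side of the comparison. It arises when vaccinated mice are judged against their own baseline, since even empty vector can reduce diversity roughly tenfold. Your groups, however, share backbone, purification and particle dose, leaving the insert as the difference between them.

So yes, you could. Calculate log10(diversity after/diversity before) for each mouse, compare the two groups as planned, and report the extra fall as an effect of using the anchored insert in place of the secreted one.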